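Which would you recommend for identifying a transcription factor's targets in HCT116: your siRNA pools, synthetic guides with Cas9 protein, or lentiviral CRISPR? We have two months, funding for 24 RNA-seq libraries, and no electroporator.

I'd use synthetic guides with Cas9 protein, delivered by lipid transfection. HCT116 transfect well without an electroporator, and you can harvest edited pools within a week, with no cloning and generally fewer off-target expression changes than siRNA.

- In weeks 1 and 2, order three chemically modified sgRNAs against an early shared exon or the DNA-binding domain, an AAVS1 cutting control and a validated antibody. Book sequencing now, since turnaround is your main scheduling risk.

- In week 3, pilot reverse transfection with CRISPRMAX or a similar reagent. Start around 50,000 cells per 24-well, with 5 to 10 pmol Cas9 and a slight excess of guide. Check editing by Sanger deconvolution at 72 hours and protein on days 3 to 5. Keep the best two guides, aiming for at least 80% protein loss.

- In weeks 4 and 5, run three independent transfections with both guides, AAVS1 and mock, harvesting around days 4 and 7. That makes 24 libraries. Keep confluence matched and below about 80%, because density alone shifts expression, and confirm protein loss in parallel wells before submitting.

- In weeks 6 to 8, sequence stranded poly(A) libraries at 25 to 30 million reads each. Call targets that move with both guides against AAVS1. Early responders with nearby ChIP peaks are your best direct candidates, and ENCODE has many HCT116 datasets worth checking.

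siRNA pools are the better choice if the factor is essential in HCT116 (check DepMap), or if editing stays poor after a second transfection. Use about 10 nM with RNAiMAX and harvest at 48 to 72 hours, comparing two non-overlapping pools with a non-targeting control to expose seed effects. I'd order them with the guides so that switching costs only days.

Lentiviral CRISPR is better when you need selection or prolonged culture, but on this schedule I'd choose it only if the vectors and biosafety approval were already in place.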